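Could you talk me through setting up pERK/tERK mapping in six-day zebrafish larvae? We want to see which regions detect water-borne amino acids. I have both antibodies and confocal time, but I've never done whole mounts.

Follow the MAP-mapping protocol from Randlett and colleagues (2015), comparing amino acids with vehicle in about 15 to 20 larvae per group. Use nacre fish if possible, since pigment blocks imaging. Settle them for at least an hour in mesh-bottomed baskets, then gently add a pH-matched mix, starting around 100 µM each of alanine, lysine and methionine. Give controls an identical addition of medium.

After ten minutes, transfer the baskets straight into 4% paraformaldehyde in PBS with 0.25% Triton and fix overnight at 4°C. Speed matters because pERK responds to handling within minutes.

Wash in PBS with Triton, heat in 150 mM Tris-HCl at pH 9 for 15 minutes at 70°C, then permeabilize in 0.05% trypsin-EDTA on ice for 45 minutes. Wash and block for an hour in 2% goat serum, 1% BSA and 1% DMSO. Check that your primaries come from different hosts, then apply both at about 1:500 for one to three days at 4°C with rocking. Wash thoroughly and repeat with fluorescent secondaries in the dark.

Mount dorsal side up in 1.5% low-melting agarose and image with a 20x water objective at roughly 1 µm pixels and 2 µm steps, keeping settings fixed. Register the tERK channel to Z-Brain with CMTK or ANTs, apply that transform to pERK and compare the pERK/tERK ratio between groups. Include the olfactory bulbs, where a lateral response is your best sign that the stimulus worked.

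Practice on ten spare larvae first, looking for even tERK staining at depth. A bright shell with a dark center usually means poor penetration, so use fresh trypsin or incubate longer. If larvae fall apart, shorten the digestion.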